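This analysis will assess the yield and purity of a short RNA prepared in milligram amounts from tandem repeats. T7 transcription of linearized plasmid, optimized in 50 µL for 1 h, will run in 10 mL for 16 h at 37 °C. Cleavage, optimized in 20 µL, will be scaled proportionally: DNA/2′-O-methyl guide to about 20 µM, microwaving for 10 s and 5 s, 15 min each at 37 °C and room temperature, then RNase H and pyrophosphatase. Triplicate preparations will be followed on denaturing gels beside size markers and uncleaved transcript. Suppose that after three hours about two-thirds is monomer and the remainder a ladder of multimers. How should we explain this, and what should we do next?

A ladder at multiples of the monomer length points to uncut junctions, since degradation would give a smear or shorter fragments. With random cleavage, two-thirds monomer by mass means that roughly 80% of junctions are already cut.

Your pilot timing may not transfer because the starting material has changed. Sixteen hours of transcription can produce more RNA per millilitre than one hour. At a rough 1 mg/mL, a 25-nucleotide repeat gives about 120 µM junctions against 20 µM guide, so both guide and enzyme must turn over. Magnesium pyrophosphate also accumulates, removing magnesium that RNase H needs and potentially trapping RNA until your late-added pyrophosphatase clears it. Either could plausibly slow digestion severalfold. Microwaving will also heat 10 mL differently from 20 µL, but poor initial annealing matters less when most cuts require the guide to rebind.

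The likeliest explanation is therefore slow, incomplete cleavage in the scaled reaction, and the multimers are recoverable product. Mix well and continue at 37 °C, overnight if needed, following it on gels. Meanwhile, test aliquots with extra RNase H, extra guide, or pyrophosphatase plus magnesium. If you reanneal, add fresh enzyme afterwards. Purify once the ladder fades, and next time include pyrophosphatase during transcription and optimize cleavage on the actual 16-hour material.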